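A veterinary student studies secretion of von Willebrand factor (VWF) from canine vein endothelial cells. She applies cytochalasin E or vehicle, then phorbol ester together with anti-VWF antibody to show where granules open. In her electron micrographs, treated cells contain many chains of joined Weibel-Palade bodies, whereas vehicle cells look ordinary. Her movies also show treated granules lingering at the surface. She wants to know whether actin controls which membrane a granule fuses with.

**Question 1. Do the chains show that actin selects fusion partners?**

No. Antibody traps VWF, and actin disruption also slows its release. Either alone can leave cumulative fusion (fusion into an already-fused granule) near a tenth of events, while together they can bring it to roughly half. Ordinary vehicle cells therefore offer no reassurance. Lingering is no explanation either, because cytochalasin alone can leave granules open for minutes while neighbouring sites stay separate. Probably, retained cargo stalls clathrin-mediated retrieval, leaving fusion machinery on the granule membrane.

**Question 2. How should she measure the drug's own effect?**

She should run drug and vehicle, each with and without antibody during stimulation. After fixation, she labels external VWF with antibody and 10 nm gold, without permeabilising. In serial sections, she scores the fraction of fused granules clearly touching another granule.

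The drug's own effect is drug minus vehicle without antibody. The interaction is drug minus vehicle with antibody, less that first difference. An increase confined to the combination points to obstructed release. One that survives without antibody is not this artefact, although the drug might itself impair release or retrieval.

**Question 3. How can she test the explanation?**

First, she counts clathrin-coated buds connected to each fused granule in at least one section, excluding uncoated tubules. Expect buds on about a quarter of control granules and on most where cumulative fusion is marked. Extra buds can mean slower scission.

Next, she applies 25 µM Dynasore 15 minutes before stimulation and, separately, depletes AP-2, confirming that transferrin uptake is blocked. Both should increase cumulative fusion. She compares fractions, because AP-2 depletion raises granule number.

Finally, she checks fusion order by imaging fluorescent VWF without antibody, expecting lower estimates because emptied granules vanish.

Contact is only a proxy for fusion, and machinery accumulation remains unproven. The expected sizes rest on thin evidence from one cell type and stimulus, so her own four arms must establish them for dogs.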